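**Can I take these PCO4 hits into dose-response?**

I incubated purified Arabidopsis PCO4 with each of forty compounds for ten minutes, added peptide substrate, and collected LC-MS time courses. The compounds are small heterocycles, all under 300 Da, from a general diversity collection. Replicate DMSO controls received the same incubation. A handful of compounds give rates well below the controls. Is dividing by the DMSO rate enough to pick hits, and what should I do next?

A rate measured after preincubation reflects whatever happened to the enzyme during the wait, as well as any inhibition during turnover. For PCO4, that becomes a problem with unreactive peptides that mimic the substrate. Meeting those first can leave the enzyme several times faster and hide inhibition, so they should be screened by adding them together with substrate.

Your compounds are small heterocycles from a diversity collection, with no designed resemblance to the peptide substrate. That concern gives you no reason to change the assay. Preincubation is a sensible way to catch slow binders here, and your DMSO wells are the right reference. You can proceed as usual.

1. Fit product against time over the early linear part of each reaction. Leave out later points where substrate depletion bends the curve.
2. Average the DMSO rates from the same run and calculate their standard deviation. Make sure the solvent concentration matches that in the compound wells.
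3. Calculate R = compound rate / mean DMSO rate. Percent inhibition is 100 × (1 − R).
4. Select compounds whose rates fall clearly outside control scatter. Three standard deviations below the control mean is a common cutoff.
5. Retest those compounds from fresh stocks. Also spike each into an already quenched control reaction, to check that it does not simply suppress the product signal.
6. Apply the ordinary checks for misleading hits. PCO4 needs Fe(II), so see whether extra iron relieves inhibition, which would suggest chelation. Check solubility at the assay concentration too.
7. Run a dilution series of each surviving compound with the same ten-minute incubation and substrate concentration. Fit R against log concentration to obtain an IC50.

Report the incubation time and substrate concentration alongside each value, since both can affect apparent potency.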